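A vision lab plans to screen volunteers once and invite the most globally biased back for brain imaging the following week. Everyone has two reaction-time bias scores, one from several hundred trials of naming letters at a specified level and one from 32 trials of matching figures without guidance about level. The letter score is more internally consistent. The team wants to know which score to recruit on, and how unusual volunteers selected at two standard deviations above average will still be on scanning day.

Most people would recruit on the more consistent score. But write score = trait + state + noise, with independent variances T, S and E totaling one. Halves share trait and state, so corrected split-half estimates T + S. Visits share only trait, so retest equals T, and recruits return averaging 2T standard deviations high. Directed tasks have T around 0.35, giving 0.7. Matching may have T around 0.65, giving 1.3, and its 32-trial split-half is too uncertain to exclude that. Recruit on matching, but pilot two visits first, because its evidence is sparse.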